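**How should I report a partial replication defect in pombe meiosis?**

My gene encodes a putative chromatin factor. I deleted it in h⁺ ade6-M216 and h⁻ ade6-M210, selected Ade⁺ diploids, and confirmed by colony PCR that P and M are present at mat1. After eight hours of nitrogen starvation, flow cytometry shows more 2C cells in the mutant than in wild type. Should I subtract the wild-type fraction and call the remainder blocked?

**Best answer:** Subtraction works only if both cultures have the same background, and you cannot assume that. Diploids made this way contain cells expressing only P or only M, which are expected to look blocked. They also contain cells that mate and pad the peaks on the right. Your PCR pools many cells, so it can detect both alleles even in a mixture.

Repeat the experiment with fixed mating types:

1. Obtain prototrophic mat1-P and mat1-M strains, each with the nonswitching H1Δ17 mutation and its own mat1-linked resistance gene, such as natMX or hphMX.
2. Delete your gene in both using kanMX.
3. Cross on malt extract, and transfer a day later to rich plates with nourseothricin plus hygromycin.
4. Grow and starve fresh double-resistant isolates alongside a matching wild type.

The size of the unwanted fraction is poorly known, and blaming switching is an inference. You can examine your own cultures with two-color map3 and mam1 promoter reporters. If you must keep the old background, add those reporters and analyze only small, double-positive starved cells.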